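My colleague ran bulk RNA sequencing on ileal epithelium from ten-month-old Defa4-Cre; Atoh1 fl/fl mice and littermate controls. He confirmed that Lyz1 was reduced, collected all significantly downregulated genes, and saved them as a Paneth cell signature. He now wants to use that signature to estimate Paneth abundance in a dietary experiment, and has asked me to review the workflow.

The signature should not be used yet, because the donors' age changes what the comparison measures. This cross can model Paneth ablation in young adults, but by ten months broad small intestinal secretory loss is expected. His list probably includes goblet and enteroendocrine genes, so a diet that increased goblet cells could be scored as increasing Paneth cells. Reduced Lyz1 fits either phenotype and cannot distinguish them.

He should inspect Muc2 and Chga in the existing data, then stain donor ileum for lysozyme, MUC2, chromogranin A, and DCLK1. Counts per crypt-villus unit should be compared with littermates, treating tuft cells separately because they can develop there without Atoh1. Colon should retain its secretory cells, making it a useful staining control but no assurance of ileal selectivity. Direct confirmation is necessary, as support for this progression is slim and comes from mice overexpressing TNF.

If several lineages are depleted, he should relabel the list as reflecting general secretory loss. He can rebuild the Paneth signature from histologically validated mice around eight weeks old and check it against sorted Paneth cells.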